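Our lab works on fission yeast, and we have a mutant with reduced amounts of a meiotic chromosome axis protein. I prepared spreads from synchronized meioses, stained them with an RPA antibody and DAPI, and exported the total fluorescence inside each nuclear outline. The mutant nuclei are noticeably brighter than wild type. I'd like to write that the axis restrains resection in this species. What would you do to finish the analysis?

First find out where the extra fluorescence lies. In budding yeast spreads, RPA can gather into large masses in DAPI-poor regions, increasingly so as the axis protein Red1 is reduced. These also occur in rad50S cells that make breaks without resecting them. A nuclear total counts them regardless of background subtraction. Their nature is unknown, and that evidence does not establish that your species has them, so inspect your channel overlays. If they are absent, skip the masking. If present, proceed as follows.

1. Prepare rad50S derivatives of both strains, under conditions that block resection, and stain everything together. Controls lacking breaks cannot reveal break-dependent aggregation.
2. Match prophase stages and confirm that spindles have not formed. Fission yeast lacks Zip1, so use a meiotic marker that your mutation leaves intact.
3. Keep your outer outlines and add tight DAPI masks with the holes preserved.
4. From the controls, set area and DAPI limits that identify large, DNA-poor masses. Apply them blind. Intensity alone could exclude heavily resected tracks.
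5. Examine at least 100 nuclei per genotype and report how many contain masses. Discarding those nuclei would skew the comparison.
6. Quantify the remaining chromosomal foci and tracks as their summed signal minus retained pixels times background per pixel.
7. After background subtraction, express the masses' intensity as a proportion of the whole spread's.
8. Confirm that corrected controls approach baseline and that the difference tolerates other reasonable limits. If either check fails, draw no resection conclusion from microscopy.

This correction is a precaution without formal validation, so rest your proposed sentence on a Southern blot at a hotspot such as mbs1. Resected fragments smear downward, while tracts passing restriction sites can yield bands above the parental one. Quantify those as a lane fraction, deduct the zero-hour fraction, and assay break formation separately.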